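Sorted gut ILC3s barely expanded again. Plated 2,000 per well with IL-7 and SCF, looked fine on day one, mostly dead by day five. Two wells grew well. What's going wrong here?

Most likely the cultures are too sparse and short of support. IL-7 and SCF alone often give little expansion, and two good wells would fit cells on the edge of surviving. Assuming these are mouse cells, try 5,000 to 10,000 per round-bottom well in 200 µl complete medium with 10% serum and 50 µM 2-mercaptoethanol. Use fresh IL-7 and SCF at 20 ng/ml each, add IL-2 at 10 to 20 ng/ml, and replace half the medium every two to three days. IL-1β at 10 ng/ml can boost proliferation, though it also activates them.

The next suspect is digestion or sorting damage, which can take days to show. Use a 100 µm nozzle, collect into serum-rich medium and plate promptly. Evaporation is also worth excluding, particularly if the survivors were central, so fill the outer wells with PBS.

Stain those two good wells for RORγt, CD3, CD5, GATA3 and NK1.1 before trusting them, because a few contaminating T cells or ILC2s can take over. T cells with little surface CD3 can pass a CD3-negative sort but usually keep CD5, so if you find them, exclude CD5+ cells when sorting.

Next time, split one sort between 2,000 and 10,000 cells, with and without IL-2, and check annexin V at 24 hours. Early death everywhere implicates the prep, while later differences implicate the culture conditions. If they still fail, move to OP9 feeders, which are usually more forgiving. OP9-DL1 also works, but Notch signalling can shift the phenotype.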